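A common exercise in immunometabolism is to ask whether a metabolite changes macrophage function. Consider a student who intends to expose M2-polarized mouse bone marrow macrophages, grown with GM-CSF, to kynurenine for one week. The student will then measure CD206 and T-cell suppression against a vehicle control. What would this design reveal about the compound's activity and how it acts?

It would reveal little, since kynurenine's effects emerge at days 9–10 and require processing by kynurenine 3-monooxygenase and kynureninase. The product quinolinate acts within a week, so the lag is understandable if cells must first accumulate it. Test both compounds at 20 µM against vehicle, in wild-type and kynureninase-knockout cells. Confirm that the knockouts remain viable and release less quinolinate. Deletion removes the response to kynurenine but spares that to quinolinate, which excludes simple action at kynurenine's own receptor. The student should include both genotypes and read at days 7 and 10.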